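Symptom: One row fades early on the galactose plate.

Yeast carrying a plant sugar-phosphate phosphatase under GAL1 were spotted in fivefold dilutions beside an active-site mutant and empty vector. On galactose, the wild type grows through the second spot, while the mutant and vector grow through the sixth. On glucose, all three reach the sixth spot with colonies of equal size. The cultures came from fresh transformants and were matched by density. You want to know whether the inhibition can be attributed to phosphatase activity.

The ordinary galactose comparison is appropriate here. It becomes misleading when an enzyme is so potent that leak on glucose already inhibits the wild-type strain and induction stops the mutant too. In that case, the useful contrast sits on the glucose plate. Your wild type matches the vector on glucose, so background expression is having no visible effect, and galactose separates the constructs cleanly.

Proceed with the standard analysis.

1. Record that the three strains grow equally on glucose. Together with the matched densities, this is consistent with equal numbers of viable cells being spotted.
2. On galactose, compare the mutant with the vector. Both reach the sixth spot, so the mutant causes no loss of growth detectable by this count. Note any difference in colony size separately.
3. Count the steps between the wild-type and mutant endpoints. For k fivefold steps, the difference is roughly 5^k. Here k is four, giving 625, which is best reported as several hundredfold because spot endpoints are coarse.
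4. Confirm the result with independent transformants. Grow them in selective glucose, adjust to an OD600 of 1.0, and spot 4 µL of each dilution on both selective media. Photograph the plates together after three to five days at 30°C.
5. Induce liquid cultures briefly and compare the two proteins by immunoblot. A mutant that is unstable or never made would also grow like the vector, and would tell you nothing about catalysis.

If the difference repeats and the mutant protein is present at a similar level, report that growth inhibition depends on phosphatase activity under these conditions. Present galactose as the result, with glucose alongside as the uninduced control. There is no reason to change the promoter, lower the plasmid copy number or build additional mutants to answer this question.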